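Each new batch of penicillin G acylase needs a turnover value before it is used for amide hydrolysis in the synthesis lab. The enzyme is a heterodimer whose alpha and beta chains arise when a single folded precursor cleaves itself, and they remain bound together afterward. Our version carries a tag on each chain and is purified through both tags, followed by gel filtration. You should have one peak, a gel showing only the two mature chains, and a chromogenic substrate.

1. Treat the peak as alpha/beta enzyme. Two tags and one peak can mislead when separately made subunits choose partners and one of them forms a stable homodimer of similar size. These chains come from the same folded precursor and stay together, so that competition never occurs. No subunit-ratio measurement or homodimer correction is needed.

2. Measure absorbance at 280 nm and use the combined extinction coefficient of the mature chains. The spacer removed during processing should not count toward the concentration.

3. Record initial rates over a range of substrate concentrations at fixed pH and temperature. Subtract a blank without enzyme, because the substrate may hydrolyze slowly by itself.

4. Repeat one condition with half as much enzyme. The rate should halve, which shows that the assay is in its linear range.

5. Fit the maximum rate and divide it by the enzyme concentration, since each heterodimer has one active site. Enter this as the batch's turnover, with its error and assay conditions, so that later batches can be compared.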